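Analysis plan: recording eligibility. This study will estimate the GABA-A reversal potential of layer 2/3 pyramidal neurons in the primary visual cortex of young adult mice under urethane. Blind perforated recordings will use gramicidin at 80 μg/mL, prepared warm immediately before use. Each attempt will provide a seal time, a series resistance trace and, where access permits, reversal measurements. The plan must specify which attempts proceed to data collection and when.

Data collection will begin when series resistance is stable below 100 MΩ. Attempts still above that value 10 minutes after gigaseal formation will be ended and a new pipette used. Those below it but still declining will be allowed to stabilize. Cells with an abrupt, persistent reversal shift toward 0 mV will be excluded as ruptured.

Under these conditions, successful patches reach approximately 50 MΩ within 10 minutes. The 30–60 minutes customary in slices would probably cost 20–50 unproductive minutes per failure.

The rule is not certain to improve yield. It is workable, but rests on experience from one setup and has not been shown to outperform longer waiting. Slow patches may be discarded or lost before they can mature.

All attempts will be logged. In spare approved time, using solution that gives fast patches, about ten slow seals will be followed for up to an hour, with losses and ruptures scored as failures. This can detect only a large advantage. Unless waiting produces more usable cells per hour than restarting, the 10-minute limit will stand.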